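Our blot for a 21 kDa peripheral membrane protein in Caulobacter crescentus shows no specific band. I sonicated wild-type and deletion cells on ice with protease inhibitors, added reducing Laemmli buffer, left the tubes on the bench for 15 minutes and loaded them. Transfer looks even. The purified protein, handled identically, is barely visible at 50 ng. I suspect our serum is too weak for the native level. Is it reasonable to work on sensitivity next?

Yes, sensitivity is the right target. A missing membrane-associated protein can be a preparation artifact when extracts have been boiled in SDS buffer, even if the protein is small and globular. Your samples went from ice to the bench to the gel, so heat loss cannot explain this blank. The faint standard also supports your suspicion about the serum.

Titrate the primary antibody, confirm that the secondary works, and try a more sensitive substrate. Then spike a dilution series of purified protein into deletion extract, keeping your present preparation. The lowest amount you can reliably see is your detection limit in a realistic background.

Next, enrich the target by preparing membranes from both strains, and look for a band found only in the wild type. If sensitivity remains poor, affinity-purify the serum or obtain another antibody.

Until a specific band appears, report the protein as not detected at the measured limit. It could still be expressed at a level that this serum cannot reveal.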